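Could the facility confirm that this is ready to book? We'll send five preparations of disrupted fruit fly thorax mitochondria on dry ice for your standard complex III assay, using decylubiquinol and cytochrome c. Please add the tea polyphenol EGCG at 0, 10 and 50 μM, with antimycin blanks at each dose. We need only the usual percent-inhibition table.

We'd change the report first. That table rests on subtracting a blocked reaction, and your additive could react with the substrates directly. Such competition can make the background differ between blocked and working samples, even at the same dose.

EGCG is redox-active, so we suspect it could inflate the blank and be scored as an inhibitor, although we can't say that it will in fly material. With resveratrol in brain mitochondria, calculated activity can drop because the antimycin-insensitive rate rises while the total stays put, probably through electrons bypassing the enzyme.

Please request initial total and insensitive rates, plotted beside their difference in absolute units, with confidence intervals for changes from each preparation's vehicle. If the total drops and the blank is stable, inhibition is supported. If only the blank rises, we'll report suspected interference and recommend oxygen consumption measurements. With that amendment, go ahead and book.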